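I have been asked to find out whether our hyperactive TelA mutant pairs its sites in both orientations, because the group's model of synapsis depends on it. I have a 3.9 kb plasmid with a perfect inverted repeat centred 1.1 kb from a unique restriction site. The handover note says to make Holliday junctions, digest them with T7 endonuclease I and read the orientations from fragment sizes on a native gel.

Plan for a digest dominated by single arms, and run a pilot before promising any answer about orientation. The handover assumes that the nuclease cuts two opposing strands and leaves arms joined in pairs. Junctions of this kind mostly behave as if all four strands were cut, even with just 3 units for 10 minutes at 30 °C. A free arm cannot tell me which neighbour it had.

My arms are a = 1.1 kb and b = 2.8 kb, so those should be the main bands. They will be equimolar, with the shorter one staining more weakly. The secondary products would be a + b = 3.9 kb, 2a = 2.2 kb and 2b = 5.6 kb. The last two would show that like arms were joined.

I will react the plasmid while it is negatively supercoiled, which favours recombination, and linearize afterwards. Then I will purify each slow species for its own digest, since leftover substrate would cover the 3.9 kb product. The slowest material probably contains several junctions and may give more paired arms, though single arms should still predominate.

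I need purified junction without nuclease, because ordinary telomere resolution also gives 1.1 and 2.8 kb. I also need nuclease on unreacted linear plasmid, in case the site itself gets cut. With both clean, single arms are consistent with a real junction.

Next I will lower the nuclease dose and sample over time, looking for paired arms. If they never appear, I will report orientation as undetermined, since missing bands would not exclude either pairing.

Redesigning the centre is no guarantee. One asymmetric position changes little, and three can give either clear two-arm products or mainly single arms. I would have to test symmetric and asymmetric centres with our mutant under identical conditions. All this rests on qualitative gels from one lab, and neither symmetry nor overdigestion has been established as the cause.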